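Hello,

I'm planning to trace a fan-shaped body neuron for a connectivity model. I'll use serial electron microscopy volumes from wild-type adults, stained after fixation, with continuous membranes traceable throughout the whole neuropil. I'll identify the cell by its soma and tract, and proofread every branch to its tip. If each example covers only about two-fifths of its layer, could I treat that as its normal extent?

Hello,

The usual worry is branches leaving the imaged volume, but yours includes the entire neuropil.

A recurring partial arbor does resemble a known trap. When all specimens are made visible by the same tool, that tool may have altered them all while they were alive. In particular, a split-GAL4 line can apparently truncate its neurons, possibly through toxicity. Bright examples from one line then need checking against other cell types and an independent source.

That requires a driver acting in a living neuron. Your flies carry none, and their stain arrives after fixation, when growth is over.

So yes, you could take the partial arbor as normal for these flies. Divide its width by the layer's width, report the variation between examples, and put that coverage straight into your model.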